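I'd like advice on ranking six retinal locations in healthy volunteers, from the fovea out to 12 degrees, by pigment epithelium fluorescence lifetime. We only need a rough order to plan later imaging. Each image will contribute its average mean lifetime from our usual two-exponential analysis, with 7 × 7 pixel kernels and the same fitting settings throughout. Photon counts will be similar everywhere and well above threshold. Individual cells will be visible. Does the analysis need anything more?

Most people would average each lifetime map and sort the locations, and that is the right approach here.

Trouble arises when some values come from pixel kernels and others from a single decay summed over each cell. In healthy pigment epithelium the second method gives longer mean lifetimes, so a location could climb the list just by being processed differently. A much dimmer location would also deserve attention, since fixed kernels can lengthen fitted lifetimes in dim retina. The gap between methods varies from lab to lab, and you would measure it by fitting a few of your own recordings both ways before bringing in any per-cell values.

Your locations, however, share one kernel, one set of fitting settings and similar, generous photon counts. The two methods also track each other closely, so outlining cells would be expected to raise the values while leaving much the same order. The poor repeatability of a single cell's fitted components does not affect a ranking of whole images.

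1. Save your 7 × 7 kernel, fitting algorithm, threshold and definition of mean lifetime as one configuration, and apply it to every recording.
2. Look over the photon counts and residuals during normal quality control, using the same exclusion rules at all six locations.
3. Average the mean lifetime over the accepted pixels in each image. If you have repeat images, combine them into one value per location for each volunteer.
4. Average those values across volunteers and sort the locations. Plot each person's six values as well, so you can see whether the order is broadly shared.
5. Treat locations as tied where their difference is small relative to its uncertainty, and state the kernel and fitting settings alongside the table.

Keep your existing pixel analysis, and use its ranking to choose the sites for your next round of imaging.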